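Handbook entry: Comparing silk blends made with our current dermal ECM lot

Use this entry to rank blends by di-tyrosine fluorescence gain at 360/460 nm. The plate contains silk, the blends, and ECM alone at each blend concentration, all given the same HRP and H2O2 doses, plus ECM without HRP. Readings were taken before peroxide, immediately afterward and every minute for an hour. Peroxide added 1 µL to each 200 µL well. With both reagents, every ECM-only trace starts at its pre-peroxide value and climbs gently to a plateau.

A quick ranking by final brightness would count the ECM's native fluorescence as new crosslinks and favor the blends containing the most matrix. Subtracting each well's starting value fixes that for this plate.

1. Look at the raw ECM-only traces first. Some digests lose background for about ten minutes after receiving HRP and peroxide, and those must be zeroed at the end of the fall. Here, the fully dosed wells only climb, and the readings are close enough together to have caught a dip. Ordinary baseline subtraction therefore applies.
2. Take the pre-peroxide reading as F(0). The addition changes the volume by just half a percent, so dilution is negligible.
3. Calculate F(t) − F(0) for every well, including ECM alone. Using each well's own value removes differences in starting brightness. There is no later zero to choose and no drop to add back.
4. Inspect the wells without HRP. They show how much the signal drifts in the absence of the enzyme, which helps you judge small gains.
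5. Average the replicates and rank the blends by plateau gain. Show the spread, because a gap no larger than the scatter between wells does not support a ranking.
6. Describe each gain as belonging to the whole blend. Silk and ECM may react with each other, so taking away the ECM curve does not necessarily leave the silk's contribution. If additivity is of interest, plot the blend beside the sum of its components.
7. Confirm setting by tube inversion or rheometry. Fluorescence can increase without a stable network forming.
8. File the raw traces with the lot number and reagent doses. Repeat the first step whenever the lot, ECM concentration or peroxide dose changes, since this plate speaks only for the conditions on it.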